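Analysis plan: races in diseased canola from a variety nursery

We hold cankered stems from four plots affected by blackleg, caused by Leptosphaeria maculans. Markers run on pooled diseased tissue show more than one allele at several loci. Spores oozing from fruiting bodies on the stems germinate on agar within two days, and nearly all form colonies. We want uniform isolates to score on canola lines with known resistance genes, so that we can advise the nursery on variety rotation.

The choice of isolation method depends on whether a lone spore can establish. In clubroot, the organism needs a living root and most single-spore inoculations fail. There it pays to start with all the spores from one intact, washed host cell, which usually give a nearly pure isolate, and then verify purity. Here, individual spores grow readily on agar, so that obstacle is absent. We will use conventional single-spore isolation.

1. We will sample stems throughout each plot, recording the origin of each, and surface-disinfect pieces bearing fruiting bodies.

2. Pieces will be held in a moist chamber until spores ooze out. Ooze from one fruiting body per stem will be suspended in sterile water.

3. Dilute suspensions will be spread on water agar. Once germination begins, we will locate a well-separated germling under the microscope, confirm that it comes from one spore, and transfer it to V8 agar.

4. Colonies will be checked for identity and contamination and tested with the existing markers. This fungus is haploid, so any culture showing two alleles at a single-copy locus will be single-spored again. Accepted cultures will be stored before further subculturing.

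5. Each isolate will be applied at the laboratory's standard spore concentration to wounded cotyledons of the tester lines. Seedlings will be replicated and randomized, with a susceptible cultivar, reference isolates and water controls in every run.

6. Lesions will be rated after about two weeks on the usual 0 to 9 scale, using a resistance cutoff fixed beforehand. We will repeat runs in which controls misbehave and retest borderline reactions.

7. Races will be assigned from the reaction patterns. For each resistance gene, we will report the fraction of isolates it controls, with a confidence interval and a breakdown by plot.

Rotation advice will draw on the entire collection, since one isolate cannot represent the nursery and uncommon races may be missed.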